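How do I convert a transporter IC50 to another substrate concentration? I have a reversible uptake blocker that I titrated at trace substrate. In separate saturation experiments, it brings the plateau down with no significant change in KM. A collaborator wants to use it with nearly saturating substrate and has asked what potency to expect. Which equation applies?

Most people would assume noncompetitive inhibition and reuse the IC50. However, KM from inhibited uptake is often too imprecise to reveal a real decrease. If substrate builds up inward-facing transporters and your blocker prefers them, IC50 can drop roughly threefold, although evidence for that figure is limited.

Titrate the blocker side by side with substrate far below, near and well above KM, using identical preincubations and initial rates. Divide the low-substrate IC50 by the high-substrate one. A confidence interval entirely above 1 points to an uncompetitive contribution. Send your collaborator the measured high-substrate value.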